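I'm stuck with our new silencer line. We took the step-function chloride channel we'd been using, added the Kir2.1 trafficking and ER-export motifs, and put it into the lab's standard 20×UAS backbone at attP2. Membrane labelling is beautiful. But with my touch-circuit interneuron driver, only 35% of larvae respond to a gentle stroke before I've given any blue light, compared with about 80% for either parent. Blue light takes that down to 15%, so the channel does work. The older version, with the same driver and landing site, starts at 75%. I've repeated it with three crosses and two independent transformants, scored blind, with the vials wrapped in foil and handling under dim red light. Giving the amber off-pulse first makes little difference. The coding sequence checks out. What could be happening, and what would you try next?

Most likely you have too much channel. The motifs improve surface delivery, so 20×UAS can now overshoot, impairing neurons that still respond to light. Whether through dark leak or protein load is uncertain.

Rebuild in a 5×UAS vector such as pUAST-attB at attP2, keeping the motifs and omitting boosters like Syn21. Check for a baseline near 80%, then blue-light suppression and amber recovery. Meanwhile, try rearing at 18°C, or use the older line, or plain GtACR1 if you can illuminate continuously.

To find the mechanism, compare old and new lines with and without retinal. Rescue without it points to channel activity, although persistence is ambiguous because leak may not need retinal. Also check cell counts and arbors. If they are normal, restrict expression with tub-GAL80ts, rearing at 18°C and shifting to 30°C for the last 24 hours. A normal baseline then suggests developmental or cumulative effects, provided blue light still works.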